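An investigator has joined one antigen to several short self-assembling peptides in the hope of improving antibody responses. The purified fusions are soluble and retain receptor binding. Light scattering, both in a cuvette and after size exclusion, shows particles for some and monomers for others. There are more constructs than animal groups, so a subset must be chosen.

Consider reversible assembly of n monomers, M, into an oligomer, O. At equilibrium, [O] = K[M]^n, so oligomer abundance falls steeply with dilution. Crowding can raise the effective K. A monomeric reading in buffer therefore cannot exclude assembly in tissue, or improved immunogenicity by another route.

A receptor-coated surface may reveal scarce oligomers because multivalent binding delays their escape. Simple dissociation gives a response R = R0 exp(−koff t), so ln(R/R0) against time has slope −koff. Compare equimolar fusion and unfused antigen about six times, looking for slopes shallower than scatter explains.

Lymph node signal reflects arrival minus clearance. A slowly cleared fusion can thus trail early and lead later, so follow both proteins within animals for at least 72 hours.

This mechanism is unproven, and neither measurement is a validated predictor. Use them only to favor candidates, set no size threshold, and include apparent monomers among varied peptides. Let neutralization and titers decide, against unfused antigen matched for boundaries, dose and adjuvant, then check which screens agreed.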